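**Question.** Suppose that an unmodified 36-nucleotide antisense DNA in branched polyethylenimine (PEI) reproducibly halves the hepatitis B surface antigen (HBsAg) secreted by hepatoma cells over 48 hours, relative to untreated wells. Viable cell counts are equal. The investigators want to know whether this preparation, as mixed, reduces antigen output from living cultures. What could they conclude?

**Model answer.** Cell loss is the obvious objection, but the equal counts dispose of it.

A whole treatment is being compared with nothing, which can credit one special property with a generic effect. Beetle larvae lacking a digestive enzyme survive better even on boiled enzyme, probably because it feeds them, so a vehicle control exaggerates the value of catalysis.

Similarly, short DNA in branched PEI can cut HBsAg by 50–60% without targeting, toxicity or a change in e antigen, although neither ingredient does so alone. Claims about sequence therefore need a length-matched non-targeting complex.

These investigators, however, ask about the preparation as mixed. Any generic suppression belongs to the quantity they want. Untreated wells are the right reference, and they can report that the preparation halves secreted HBsAg.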